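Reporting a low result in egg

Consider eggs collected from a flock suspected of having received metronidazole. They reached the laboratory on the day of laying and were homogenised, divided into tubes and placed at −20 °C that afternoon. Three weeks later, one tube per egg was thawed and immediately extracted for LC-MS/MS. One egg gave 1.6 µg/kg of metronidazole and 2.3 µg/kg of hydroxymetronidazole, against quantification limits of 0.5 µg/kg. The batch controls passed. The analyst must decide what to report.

Report 1.6 and 2.3 µg/kg as measured, with the usual uncertainty and the storage time and temperature. Storage becomes a concern when eggs wait in a refrigerator, where a month can remove over half of the metronidazole and around three quarters of its metabolite. The method and calibration must then suit the lower concentrations that remain. These portions, however, went to −20 °C on the day of laying and were thawed once, within the month for which both compounds are known to keep. The routine method is appropriate, and no allowance for loss is needed.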